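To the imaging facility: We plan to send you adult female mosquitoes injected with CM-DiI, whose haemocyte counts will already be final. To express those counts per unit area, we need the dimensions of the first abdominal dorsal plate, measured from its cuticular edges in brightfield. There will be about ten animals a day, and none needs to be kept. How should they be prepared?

Opening a dyed specimen can make the injured tissue fluoresce and obscure things nearby. At this site, disrupted flight muscle takes up CM-DiI and hides haemocytes, which is why cells there are counted through the cuticle of intact mosquitoes.

The muscle in your samples may well light up. That can only produce an error, however, if something still has to be read by fluorescence. Your counts will be finished, and the edges of a plate in brightfield are the same whether or not the muscle glows.

An ordinary dissection will do. We'll open each animal in PBS, clear away the attached muscle, lay the dorsal wall flat under a coverslip, and measure the plate against a calibrated scale.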